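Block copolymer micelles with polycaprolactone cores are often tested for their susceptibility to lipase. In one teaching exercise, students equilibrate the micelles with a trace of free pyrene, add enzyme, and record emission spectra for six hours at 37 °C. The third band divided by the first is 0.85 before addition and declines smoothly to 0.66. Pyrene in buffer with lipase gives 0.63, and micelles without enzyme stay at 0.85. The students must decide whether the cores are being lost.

Pyrene's band ratio, I_III/I_I, reports the polarity of the probe's immediate surroundings, so its response to degradation depends on where it starts. In poly(ester amide) nanoparticles with pyrene attached to the chain ends, it starts at a water-like value near 0.61. Hydrolysis then raises it, sometimes through a peak and a partial decline, and rates have to be compared by time to that peak.

These micelles begin at 0.85, far above the buffer value, and their probe is free to partition. The pyrene really does occupy a less polar core. As that core disappears, the probe moves into water and the ratio should fall, so the conventional interpretation is correct.

Plot the ratio against time with both controls. The steady decline towards 0.63, absent without lipase, indicates loss of the hydrophobic cores. To compare runs at equal micelle and probe concentrations, use the time taken to fall halfway to the buffer value, which here means reaching 0.74. There is no peak to look for. If chain cleavage must also be demonstrated, use mass spectrometry or size-exclusion chromatography.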